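Seeing a calcium response survive in a worm's promoter mutant, one might hastily decide that the gene is irrelevant to it. Yet deleting the gene's function entirely abolishes that phase of the response. The explanation is unknown, but evidently a change that disables one function can spare another.

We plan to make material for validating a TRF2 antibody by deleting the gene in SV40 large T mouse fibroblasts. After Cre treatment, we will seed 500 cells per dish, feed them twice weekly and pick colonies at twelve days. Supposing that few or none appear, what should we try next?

Cloning assumes that a block adequate for one purpose will serve for a harder one. Partial blocks can leave responses available to a stronger stimulus. Like the promoter mutation, large T passes one test, immortalization, without establishing total loss, although only the logic is shared. Blaming plating conditions would waste weeks, and rare colonies may have escaped deletion.

These fibroblasts are not p53-null. Persistent uncapping induces p53 targets, probably through residual p53, and they stop forming colonies. Next, harvest a bulk culture on day seven, confirm TRF2 loss by genotyping and declining levels of its partner RAP1, and measure Cdkn1a, Mdm2 and Gdf15 against undeleted controls. Expect induction. Removing p53 is not known to rescue these colonies, so use freshly deleted bulk cultures for the antibody test.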